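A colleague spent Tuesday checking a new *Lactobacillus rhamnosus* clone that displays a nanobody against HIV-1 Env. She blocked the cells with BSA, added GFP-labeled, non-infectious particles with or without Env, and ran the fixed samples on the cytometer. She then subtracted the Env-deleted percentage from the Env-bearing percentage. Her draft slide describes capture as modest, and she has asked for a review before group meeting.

The subtraction may be selling this clone short. Env-deleted particles can stick to lactobacilli more than Env-bearing particles do, which makes them an inflated measure of background. The likely cause is producer-cell glycoproteins binding bacterial lectins, an interaction that BSA does not block. She should repeat the assay with a sugar that competes for those sites.

1. Make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL), for controls as well as samples.
2. Match the two particle stocks by p24 content.
3. Dispense 3 × 10⁷ washed cells per tube. Pair the display clone and an empty-vector strain with each particle type, and duplicate the set without sugar.
4. Try 2.5–20 µL of concentrated particles in a constant final volume, choosing the dose that best separates capture from both backgrounds.
5. Incubate at 4°C for 4–5 hours, which is workable but not optimized.
6. Wash, fix in 4% formaldehyde, and record the fluorescent percentage. Two 1 mL washes in cold binding buffer are a sensible, untested choice.
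7. Stain the display tag separately, because only about a third of cells may carry the nanobody on their surface.

She should look for Env-deleted binding to drop roughly four- to sixfold, to a similar low level on both strains, while Env-bearing binding to her clone holds steady. Support for this is limited and the mechanism is inferred, so the sugar-free set is her check. Stubborn background calls for a sugar titration.

The revised slide should show all four values and give capture as display minus empty vector with Env-bearing particles. That control remains essential, since sugar can raise it slightly. If her nanobody recognizes mannose, or she wants total capture including natural adhesion, she should leave the sugar out.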